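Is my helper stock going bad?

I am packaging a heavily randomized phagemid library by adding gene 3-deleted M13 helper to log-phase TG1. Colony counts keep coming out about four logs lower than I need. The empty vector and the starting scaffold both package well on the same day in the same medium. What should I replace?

Your controls show that the helper works, so replace the producer cells. Phagemids encoding harmful variants may be reinfecting TG1 through F pili, though this remains unproven. Put the helper genome into an F-negative strain such as DH5alpha by transformation. Then electroporate those cells with library plasmid purified from helper-free TG1, aiming for three transformants per clone. Let them recover, grow them overnight at 32°C selecting for both plasmids, and compare the supernatant's titer with your old yield. Keep TG1 for cloning, titering and recovering selected phage, and repeat the electroporation every round.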